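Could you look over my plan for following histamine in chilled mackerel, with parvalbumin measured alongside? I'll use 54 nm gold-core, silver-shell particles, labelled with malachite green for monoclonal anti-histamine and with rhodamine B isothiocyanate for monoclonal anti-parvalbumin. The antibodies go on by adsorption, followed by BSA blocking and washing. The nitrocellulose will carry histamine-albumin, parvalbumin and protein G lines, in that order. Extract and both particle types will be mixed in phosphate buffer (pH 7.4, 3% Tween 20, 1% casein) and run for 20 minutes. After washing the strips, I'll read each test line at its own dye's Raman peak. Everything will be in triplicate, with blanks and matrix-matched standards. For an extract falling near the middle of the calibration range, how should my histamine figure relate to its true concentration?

Your figure should be close to the true concentration, since more histamine gives less malachite green signal and mid-range is where a competitive curve is most precise.

Could anti-parvalbumin particles stick to the histamine line and distort it? They carry rhodamine, so they would have to accumulate substantially to affect the malachite green reading. That is unlikely with monoclonals against unrelated targets, BSA blocking, casein, Tween and a wash, and any small, steady background is shared by your standards. Anti-histamine particles are equally unlikely to be lost at the parvalbumin line, which they reach only afterwards.

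Expect agreement within ordinary strip-to-strip scatter, with no appreciable bias from running both assays together.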